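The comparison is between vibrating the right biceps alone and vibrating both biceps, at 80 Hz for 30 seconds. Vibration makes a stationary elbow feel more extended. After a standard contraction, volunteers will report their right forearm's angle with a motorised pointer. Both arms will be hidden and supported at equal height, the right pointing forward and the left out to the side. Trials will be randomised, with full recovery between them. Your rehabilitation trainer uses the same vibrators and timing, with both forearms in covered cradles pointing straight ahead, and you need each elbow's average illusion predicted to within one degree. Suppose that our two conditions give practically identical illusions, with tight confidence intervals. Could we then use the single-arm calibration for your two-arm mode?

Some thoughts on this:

Practically identical illusions would show that left biceps vibration adds little to the perceived right elbow angle when the arms point in different directions. Muscle history and lingering adaptation are unlikely to have manufactured that agreement, because the standard contraction resets spindle slack and trials are randomised with recovery between them. A constant pointer bias would cancel in the comparison, and tight intervals would exclude a sizeable effect hidden by noise.

Transfer to the trainer requires the two elbows to remain just as independent in another posture. However, the perceived position of one forearm draws partly on signals from the other, and the brain is sensitive to the difference between them. That comparison is most useful when the forearms lie side by side, as when holding something in both hands. Pointing the left arm sideways could weaken it, so the experiment may test the very arrangement in which interaction is smallest. The trainer aligns the forearms and covers them, leaving no visual correction.

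Only a little coupling would be needed. If vibration produced a ten-degree illusion in each arm, and alignment let one arm alter the other's estimate by a tenth of that, the shift would consume the whole one-degree allowance. Pooling the two signals could enlarge the illusion, while reliance on their difference could shrink it. Either would be systematic and would survive averaging across volunteers. Matching the vibrators and timing does not address this.

The left elbow also goes unmeasured. Average differences between sides may well be small, but the same tolerance leaves little room for them on top of any coupling.

The single-arm calibration should not be adopted for two-arm mode on this result. It is uncertain whether the error would exceed one degree, but fairly clear that this design cannot exclude that risk. Run the single-arm and two-arm comparison with both forearms pointing forward in the covered cradles, measuring each elbow, and reuse the calibration only if the differences stay confidently within one degree.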